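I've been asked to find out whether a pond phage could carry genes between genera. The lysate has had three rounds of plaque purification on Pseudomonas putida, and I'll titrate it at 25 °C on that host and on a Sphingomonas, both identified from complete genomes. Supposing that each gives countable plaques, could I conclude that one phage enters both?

A mislabelled host would be most people's first objection, but complete genomes settle the identities.

What bothers me is the word "one". I would be making two observations on a preparation and assigning both to a single member, with only its handling history as assurance. Two specialists sharing a tube can look exactly like one generalist, because each supplies a positive result where the other fails.

Here, one phage might grow on Pseudomonas while another accounts for the Sphingomonas plaques. I would then propose a route for gene exchange that no particle travels. Passage on Pseudomonas ought to disfavour a passenger, but unrelated phages can still be together after three purifications. Adhering particles and prophage release are possible explanations, and I don't know how often it happens.

So that result would give me the host range of the lysate only. To go further, I'll sequence this same lot, assemble it de novo and examine all well-covered contigs, checking for mixed bases in case close relatives have collapsed together. I'll also measure capsids and whole tails on many electron microscope images before averaging anything. Should two genomes and two distinct tail lengths appear, the longer tape measure gene provisionally goes with the longer tail, provided the ratios agree. Finally, I'll test plaques from both hosts by genome-specific PCR, alongside uninfected lawns. I'll claim that one phage enters both genera only if the same genome accounts for both sets of plaques.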